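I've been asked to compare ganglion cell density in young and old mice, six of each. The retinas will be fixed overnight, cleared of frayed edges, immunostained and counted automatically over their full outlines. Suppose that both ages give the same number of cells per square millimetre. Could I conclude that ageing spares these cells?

I would be describing an entire tissue after removing part of it. Cleanup rarely samples evenly, so the remainder can have a different makeup. Washing fat out of a lipid extract with hexane, for example, also carries off ceramides while sparing phospholipids.

My discard is the retinal edge, where ganglion cells are sparse in mice as in rats. Removing it lifts density and lowers totals. If old retinas fray more, which I can only suspect, equal densities could conceal a loss.

I need to compare identical anatomy across mounts. I'll mark superior, close the relief cuts digitally, align on the optic disc and calculate density where every retina is present. I'll also compare missing area between ages. An age difference emerging in the shared region would suggest that coverage had masked it.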